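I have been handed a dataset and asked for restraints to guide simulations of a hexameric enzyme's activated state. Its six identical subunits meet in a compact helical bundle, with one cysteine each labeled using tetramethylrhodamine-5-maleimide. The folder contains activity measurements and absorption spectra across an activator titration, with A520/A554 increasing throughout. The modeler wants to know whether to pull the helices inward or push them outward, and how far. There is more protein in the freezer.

Everything downstream depends on my getting the sign right. More 520 nm absorbance means more stacked rhodamine, which tempts me to say inward. But these dyes sit on very short tethers. A compact bundle might keep them from lying face to face, and expansion might release them. I could send the whole simulation the wrong way.

I can't simply declare outward, either. The reversal is thinly supported, its cause is uncertain, and an already flexible site or a large displacement could behave conventionally. I'll calibrate the band on known resting and active enzyme and treat it as a state signature.

For spacing I need homo-FRET, which operates over roughly 44 Å and lowers anisotropy. That means two fresh preparations. The fraction of hexamers with k dyes is C(6,k)p^k(1−p)^(6−k), so labeling fractions of p = 0.05 and 0.5 give me mostly solitary dyes and mostly dyes with neighbors, respectively.

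I'll run both through the activator series, logging the absorbance ratio, mean emission wavelength and r = (IVV − G·IVH)/(IVV + 2G·IVH), with G = IHV/IHH. If the light labeling gives steady readings while r at heavy labeling rises toward it, the sites are moving outward. If the two diverge, they are moving inward.

What could fool me? Dark dimers could drain excitation, shorten the lifetime and push r up. I need constant mean lifetimes across both preparations and the whole titration before committing.

I also want anisotropy decays, fitted with two exponentials and one slow tumbling time common to both preparations per condition. Any initial anisotropy lost with heavy labeling will flag transfer faster than I can resolve.

Then I'll fit an independent sigmoid to each observable and set the midpoints beside the activity curve, relying chiefly on anisotropy to judge whether the movement accompanies activation.

If the controls hold, the modeler gets a direction. Numerical distances will have to wait until I have accounted for dimers and the distribution of dyes per hexamer.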